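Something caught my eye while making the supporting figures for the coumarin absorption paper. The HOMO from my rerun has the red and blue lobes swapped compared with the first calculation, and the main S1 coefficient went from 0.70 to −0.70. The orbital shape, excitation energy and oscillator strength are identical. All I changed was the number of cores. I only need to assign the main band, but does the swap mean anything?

The swap means nothing physically. An orbital's overall sign is arbitrary, and tiny numerical differences from changing the core count can flip it. The coefficient changes sign along with it, leaving every observable the same.

Your assignment depends on the squared coefficient. If this is closed-shell Gaussian output, the weight is twice the square, so either sign gives about 98% for that transition. Use whichever figure you like, swapping the colors if you want the panels to match.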